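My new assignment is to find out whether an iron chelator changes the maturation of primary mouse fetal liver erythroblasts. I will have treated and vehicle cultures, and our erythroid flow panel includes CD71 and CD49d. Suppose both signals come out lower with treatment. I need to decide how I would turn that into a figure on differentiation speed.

I could report lower marker levels, but I could not call that faster differentiation on flow data alone. In human HUDEP-2 cells made heme-deficient by ALAS2 mutations, these two markers are below wild-type levels even though slides show proportionally fewer mature cells. It is not established that primary mouse cells or chelation produce the same conflict. Still, I am deliberately disturbing iron metabolism, and one treatment could shift both signals, so my panel needs validating here.

The main addition is a May-Grünwald-Giemsa slide from every culture that goes on the cytometer. I will count stages on each, leaning on nuclear condensation because cytoplasmic color depends on hemoglobin.

To check the panel, I can grow treated and vehicle cells together in parallel wells, sort both through one narrow CD71/CD49d gate, and compare nuclear size with a DNA stain. A consistent difference would tell me that the gate fails to match nuclear maturation.

My figure will have two panels, one for surface markers and one for morphological stages, with each conclusion tied to its panel.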